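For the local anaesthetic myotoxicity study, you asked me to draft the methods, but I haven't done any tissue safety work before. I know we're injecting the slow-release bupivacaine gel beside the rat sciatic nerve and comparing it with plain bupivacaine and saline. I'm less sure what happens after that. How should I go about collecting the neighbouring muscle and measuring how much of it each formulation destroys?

I'd collect the muscle and nerve together and measure the damaged area on H&E cross-sections. Use two time points, typically day 4 for injury and day 14 for regeneration, with about six rats per group at each as a starting point for a power calculation. Add a gel-only group if you can, since the carrier may itself cause damage, and a later collection if release lasts beyond a week.

After euthanasia, expose the nerve and photograph the site, noting any remaining gel. Remove about 1.5 cm of nerve with the surrounding muscle, centred on the injection and wide enough to include healthy tissue. Ink the proximal end and pin the piece to cork at resting length to preserve orientation. Fix in ten or more volumes of 10% neutral buffered formalin for 24 to 48 hours, embed in paraffin and cut 5 µm transverse sections at levels 2 mm apart.

Scan the slides and have someone blinded to treatment outline the injury in QuPath. Record necrotic fibres, which are fragmented or invaded by macrophages, separately from regenerating ones, which are small and bluish with central nuclei. Both count as damage, because many destroyed fibres are already being replaced by day 4. Report damaged area in square millimetres and depth from the surface facing the nerve, since percentages depend on how much muscle you collected. Summed areas multiplied by section spacing estimate volume. Analyse one value per rat, and expect a little needle-track damage with saline.

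Ask a pathologist to grade inflammation, fibrosis and nerve injury too. If you need a direct count of acutely damaged fibres, add a cohort collected at 24 to 48 hours, give 1% Evans blue intraperitoneally at 10 mL/kg the day before, and examine frozen sections by fluorescence. Uptake shows a leaky membrane, which a fibre may survive. If any positive fibres look normal on adjacent H&E, with no surrounding infiltrate, count them separately and check that region in the later cohorts. Full-sized fibres with peripheral nuclei suggest survival, whereas central nuclei suggest replacement.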